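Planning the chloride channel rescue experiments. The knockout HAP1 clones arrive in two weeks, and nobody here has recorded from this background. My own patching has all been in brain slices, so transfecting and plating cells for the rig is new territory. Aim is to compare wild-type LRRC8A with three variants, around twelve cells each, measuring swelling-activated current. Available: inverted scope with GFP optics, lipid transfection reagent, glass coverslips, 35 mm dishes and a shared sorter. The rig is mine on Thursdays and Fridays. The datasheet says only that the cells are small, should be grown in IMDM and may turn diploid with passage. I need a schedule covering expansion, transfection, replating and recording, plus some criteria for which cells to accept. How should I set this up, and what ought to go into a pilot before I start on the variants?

Allow two weeks for expansion and two for a pilot. Grow the clones and parental HAP1 in IMDM with 10% serum, splitting every two or three days before 75% confluence. Freeze early vials and use one validated clone within about ten passages. Diploid cells are fine and easier to patch, but keep passages matched.

Each week, seed about 200,000 cells per 35 mm dish on Monday. Transfect on Tuesday with roughly 1 µg DNA, ideally an IRES-GFP construct, as tags can alter LRRC8 gating. Replate sparsely onto poly-lysine coverslips with Accutase on Thursday morning and record from two hours later. Run a second set a day behind for Friday. Sort only if green cells are too scarce to find.

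Use 3 to 5 MΩ pipettes and a caesium-based internal with 4 mM ATP, at about 290 mOsm. Make the bath with around 90 mM NaCl, adding mannitol to take it from about 220 to 310 mOsm, so chloride stays constant. Hold at -30 mV and ramp from -100 to +100 mV every 10 seconds. Record two minutes of baseline, five to ten of swelling, then washout, and report the increase in pA/pF at a fixed time.

Accept isolated, moderately green cells with a gigaseal, stable series resistance below 10 to 15 MΩ, a quiet baseline and visible swelling. Never exclude a cell for lacking current.

Pilot about five cells each of parental, knockout with GFP alone and wild-type rescue. Parental and rescued cells should develop an outwardly rectifying, reversible current blocked by 10 to 20 µM DCPIB, while the knockout stays flat. Include a tenfold lower LRRC8A dose, topped up with empty vector, because excess LRRC8A suppresses the current. If parental cells fail, check osmolarities and ATP first.

Then budget six to eight weeks, interleaving coded variants with wild type across at least three transfections.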